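At first glance I would have said that the last residue of a terminal 14-3-3 binding site is indispensable, since removing it seems to end binding in cells. But a chemically phosphorylated version still binds, only less tightly. The residue also helps the site get phosphorylated, so two moderate injuries look like a fatal one.

My other reading concerns AMPK produced in bacteria. Exchanging a cysteine leaves this enzyme functional but strips it of a self-added phosphate that supports drug binding. Perhaps the cysteine's oxidation drives that addition. In each case, a small edit reaches a second process and the readout lumps the effects together.

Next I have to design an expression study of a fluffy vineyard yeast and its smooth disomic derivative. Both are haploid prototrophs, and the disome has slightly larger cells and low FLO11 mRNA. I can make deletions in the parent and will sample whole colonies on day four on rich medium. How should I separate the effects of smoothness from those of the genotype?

I need an edit that removes a single property, and I risk charging that property with everything the edit does. My reflex would be to delete FLO11. Colony form would be my counterpart of binding affinity, and the overlooked phosphate would have its counterpart in transcription: flo11Δ changes many genes and lowers TEC1 and MGA1, probably through feedback. My disome could share all that simply by repressing FLO11, making shape look far too influential.

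Phosphate can be supplied in a tube, but I cannot so easily replace a regulatory response, so I need a gentler mutation. Smooth cis3Δ colonies can keep most FLO11 expression and change very few genes. I will make two isolates each of cis3Δ and flo11Δ, check shape and FLO11 levels in my background, and sequence everything together. The quietest equally smooth mutant will supply my morphology estimate, and overlap confined to flo11Δ will stay out of it.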